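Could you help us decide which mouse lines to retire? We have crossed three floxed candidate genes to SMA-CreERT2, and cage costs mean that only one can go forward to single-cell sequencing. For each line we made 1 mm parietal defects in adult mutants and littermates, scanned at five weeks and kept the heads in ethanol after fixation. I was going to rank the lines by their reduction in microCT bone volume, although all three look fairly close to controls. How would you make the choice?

A quick ranking could retire your most important gene on the strength of noise. SMA-CreERT2 largely misses the dural surface, which makes about three fifths of the repair bone. Even halving everything else lowers new bone by just a fifth, and the old skull in your scans can shrink that to a few percent.

Keep all three lines until you have done the following.

1. Map labeling in injured reporters given your deletion tamoxifen regimen. Commit to the labeled sites as primary outcomes.
2. Decalcify the stored skulls without stripping either surface. Stain central sagittal sections with hematoxylin and eosin, including a fixed 0.5 mm flank, or more if growth extends farther.
3. Identify new bone from cement lines, staining and collagen orientation. Measure outer, leading-edge and dural areas separately, averaging each per animal.
4. Compare each line with its own littermates at every site.

Advance the line with the most convincing loss where the reporter is active, probably the outer surface and edge. If the confidence intervals cannot separate the candidates, add animals or freeze sperm before closing any colony.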